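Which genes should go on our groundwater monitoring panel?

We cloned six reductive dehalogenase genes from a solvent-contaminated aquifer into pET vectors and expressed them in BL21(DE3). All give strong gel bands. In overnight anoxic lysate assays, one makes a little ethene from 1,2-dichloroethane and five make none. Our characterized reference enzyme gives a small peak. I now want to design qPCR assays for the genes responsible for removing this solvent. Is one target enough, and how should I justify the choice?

Most people would drop the five negatives and order primers for the survivor. With your reference barely working, however, those negatives are inconclusive. These enzymes need cobalamin and two [4Fe-4S] clusters, and T7 expression in BL21(DE3) can yield protein with little activity. Fix that before choosing targets.

1. Move the reference gene under a trc promoter in DH5α. This host can give severalfold more activity than BL21(DE3), and it is useful even with native B12 uptake alone.
2. Add the uptake genes btuCEDFB on high-copy pRSFDuet. Its promoters are T7 and DH5α has no T7 polymerase, yet it can roughly double cobalt loading and activity. Background transcription is a plausible but unconfirmed explanation.
3. Grow aerobically in rich medium, adding 1 µM hydroxocobalamin at OD600 0.4–0.6. At 0.8–1.0, chill, purge with nitrogen, add iron and cysteine, and induce with 1 mM IPTG overnight at 15 °C. Stay anoxic afterward.
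4. Evidence for the host preference is narrow, so compare both hosts with identical plasmids, and the helper with its empty vector. Assay with titanium(III) citrate and methyl viologen, ranking by product per amount of cells. If you have a strain engineered for iron-sulfur assembly, try it first, as it may do much better.
5. Once the reference works well, rescreen all six candidates in the winning system.
6. Purify each and divide moles of cobalt by moles of enzyme to get occupancy. Full loading is one cobalt, eight irons and eight acid-labile sulfides. Specific activity divided by occupancy estimates the activity of cobalamin-loaded enzyme.

Then design primers for every gene whose product converts your solvent. Keep poorly loaded negatives listed as unresolved, because one system can nearly fill one enzyme and leave another mostly empty. Otherwise, your panel could omit the gene doing most of the work underground.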